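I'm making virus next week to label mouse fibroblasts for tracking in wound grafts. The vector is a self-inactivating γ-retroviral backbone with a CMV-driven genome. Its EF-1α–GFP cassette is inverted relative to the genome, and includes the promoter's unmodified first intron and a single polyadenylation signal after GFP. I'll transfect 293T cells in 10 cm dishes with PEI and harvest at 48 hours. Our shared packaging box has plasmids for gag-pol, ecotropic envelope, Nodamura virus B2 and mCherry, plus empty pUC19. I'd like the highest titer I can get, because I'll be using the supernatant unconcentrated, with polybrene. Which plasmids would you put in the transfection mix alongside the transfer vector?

Gag-pol and ecotropic envelope have to go in, and that envelope suits mouse fibroblasts. What needs thought is the inverted cassette. In the producer cells, CMV will transcribe the genome in one direction while EF-1α, which is very active in 293T cells, transcribes the opposite strand. Those RNAs can pair, and I would expect the duplexes to cost me packageable genomes and possibly slow translation.

Could the intron rescue this? Splicing removes it from the GFP message, but the mature message still complements the genome across GFP. The intron itself should survive packaging, since its splice sites are backwards on the genomic strand. The polyadenylation signal is also reversed, so it should not truncate the genome unless it works in both directions, and nothing here says it does.

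That leaves double-stranded RNA as my main concern. Nodamura B2 binds it and shields it from Dicer and potentially from other sensors, so it has a plausible job here. Its plasmid lacks a packaging signal and should not be inherited by the graft. Neither mCherry nor pUC19 would add anything to particle production.

The amount matters, though. A trace of B2 could be swamped by two strong promoters, whereas a large share would displace vector and gag-pol after its benefit had flattened. Simply adding more total DNA brings more PEI toxicity. Around a tenth of the mix seems reasonable. Harvesting much earlier would miss peak production, and waiting much longer lets particles decay, so 48 hours can stay.

I would transfect each dish with 7 μg transfer vector, 5 μg gag-pol, 1.5 μg ecotropic envelope and 1.5 μg B2, leaving out mCherry and pUC19. My one check would be to titer an aliquot on the fibroblasts before labeling cells for grafting. I am fairly confident that B2 will help with this vector, though much less sure how large the gain will be.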